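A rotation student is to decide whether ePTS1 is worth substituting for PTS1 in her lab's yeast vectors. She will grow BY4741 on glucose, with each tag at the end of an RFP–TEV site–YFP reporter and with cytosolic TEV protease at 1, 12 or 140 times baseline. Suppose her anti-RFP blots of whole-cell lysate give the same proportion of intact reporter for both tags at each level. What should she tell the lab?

RFP reaches a peroxisome only if import happens before cleavage separates it from the tag, so its position records the outcome of the race. Lysis discards that information.

Question 1. Would matching bands mean that the tags import equally well?

No. In this system the bands match even though, at high protease, ePTS1 gives about ten times stronger peroxisomal concentration of RFP. Pex5p binding and sequestration assays also favor ePTS1.

Question 2. What should she measure?

She should take live confocal images of both 140-times strains and find B, the mean peroxisomal RFP brightness divided by the mean cytosolic value. At equal protease, a greater B means more effective import.

Question 3. Suppose B were 2 for PTS1 and 20 for ePTS1. What would follow?

With a peroxisomal volume share of v ≈ 0.0085, f = Bv/(Bv + 1 − v) gives about 1.7% and 15% imported before cleavage. These are estimates, but any v common to both strains preserves their order. She should recommend ePTS1.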